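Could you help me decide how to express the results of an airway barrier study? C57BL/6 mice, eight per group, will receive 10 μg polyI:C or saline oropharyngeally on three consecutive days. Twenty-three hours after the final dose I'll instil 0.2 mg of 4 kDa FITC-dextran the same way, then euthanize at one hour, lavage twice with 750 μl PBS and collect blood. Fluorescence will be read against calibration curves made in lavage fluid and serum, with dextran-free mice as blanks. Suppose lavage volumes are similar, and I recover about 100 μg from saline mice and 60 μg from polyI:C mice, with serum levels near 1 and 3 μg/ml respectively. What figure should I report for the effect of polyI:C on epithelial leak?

It helps to follow the 200 μg you instil. Some is swallowed, stays in the upper airway or escapes lavage, so the missing 100 and 140 μg are not amounts leaked. Their ratio of 1.4 includes a large background loss that would understate the change in permeability.

Within the airspace, activated phagocytes could take up dextran and remove it from the lavage supernatant. To explain a 40 μg difference, though, they would have to drink a fifth of the dose, which is several microlitres of fluid. A million such cells occupy roughly a microlitre or less, and pinocytose only a fraction of their volume hourly. Dextran is also little degraded in an hour, and retention in cells would not raise the serum level.

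Dextran that crosses spreads through roughly 4–5 ml of extracellular fluid and is rapidly filtered into urine. The extra 2 μg/ml therefore represents roughly 10 μg still in the body, with perhaps another 10–20 μg excreted, which is broadly compatible with your lavage deficit. Slower renal clearance could inflate the serum value, but tripling it would require severe impairment, unlikely with this small local dose, and would not lower lavage recovery.

I would report an approximately threefold increase in serum FITC-dextran at one hour (3 versus 1 μg/ml), with its confidence interval, as your index of epithelial leak. Give the 40% lower lavage recovery (30% versus 50% of the dose) as supporting evidence. Together they indicate a leakier barrier, although neither is an absolute permeability or a percentage of the dose absorbed.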